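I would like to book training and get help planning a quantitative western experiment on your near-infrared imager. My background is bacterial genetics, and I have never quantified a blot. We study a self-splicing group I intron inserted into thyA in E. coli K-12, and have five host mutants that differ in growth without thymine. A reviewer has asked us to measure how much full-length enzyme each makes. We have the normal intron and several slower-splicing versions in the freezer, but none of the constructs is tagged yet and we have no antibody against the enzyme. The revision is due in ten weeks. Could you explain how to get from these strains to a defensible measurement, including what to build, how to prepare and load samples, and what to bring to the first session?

I recommend adding an N-terminal 3xFLAG tag and measuring the full-length band against total protein. Avoid the C terminus, which thymidylate synthase needs for catalysis. I can't book from here, so contact your imager's manager or applications specialist now for a session around week four.

1. In weeks one to three, tag the normal intron construct, two or three slower variants (including any used for your growth test) and an intronless control, keeping the existing promoter and copy number. Efficient splicing can hide host effects, but cells can grow on less enzyme than a blot detects, so the best variant on plates may give almost no band even in the parent. Add a splicing-dead control if you can.
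2. Move these into the parent and five mutants, and confirm that tagging preserves their growth differences without thymine on your original construct. If it doesn't, use untagged strains with targeted mass spectrometry.
3. Grow samples with thymine, typically 50 to 100 µg/mL, so starvation and suppressors don't distort the comparison. Harvest at OD600 0.4 to 0.5, resuspend 1 mL of cells in about 100 µL of SDS sample buffer, adjusting for density, and heat at 95°C for five to ten minutes.
4. Run a 12 percent or gradient gel and transfer to low-fluorescence PVDF. Expect roughly 33 kDa for the tagged enzyme. Unspliced RNA may give a shorter product, which you should exclude.
5. Image a total protein stain at 700 nm before blocking. Probe with anti-FLAG, starting at 1:1,000 to 1:5,000, and an 800 nm secondary at about 1:15,000.
6. In weeks four and five, blot the series in the parent and your poorest-growing mutant. Pick a variant well above background in the parent and reduced in the mutant, even if both grow without thymine. Run twofold dilutions of your strongest and weakest samples, and choose a load where both signals are linear.
7. In weeks six to eight, measure four independent cultures per strain, with the parent on every blot. Report normalized signal relative to the parent, showing individual points, alongside growth and pilot results for the series.

Bring your probed dilution blot, including an untagged lane, plus its total protein image, construct maps and the reviewer's comment. Label membranes in pencil, because ink fluoresces.

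Protein abundance alone won't establish a splicing effect, so compare the intronless control across hosts and freeze matching pellets for RT-qPCR.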